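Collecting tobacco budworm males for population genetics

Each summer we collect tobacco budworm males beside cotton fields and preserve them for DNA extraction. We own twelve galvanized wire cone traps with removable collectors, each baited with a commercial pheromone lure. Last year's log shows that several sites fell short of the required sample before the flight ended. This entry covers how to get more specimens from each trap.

Fresh lures address only odor. Males of the related corn earworm also appear to steer by brightness against foliage at night, so gray wire underperforms. Whitening their traps gives anything from a modest gain to several times the catch. Test this before adopting it for budworm.

1. Wrap the cone and collector of six traps in white cheesecloth to make them conspicuous. Match the weave and layers so the traps are comparable.
2. Tie the two wraps separately and leave the entrance and funnel clear, so moths can enter and the collector lifts off.
3. Pair each wrapped trap with a bare one, using identical lures and heights. Keep both clear of leaves, which would hide them.
4. Swap positions nightly for an even number of nights, because location affects catch.
5. Divide each count by its pair's nightly total to allow for changing moth numbers. Compare these shares and the raw counts.
6. Wrap the remaining traps if cloth consistently wins, and replace it when it darkens, since dull fabric loses contrast.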